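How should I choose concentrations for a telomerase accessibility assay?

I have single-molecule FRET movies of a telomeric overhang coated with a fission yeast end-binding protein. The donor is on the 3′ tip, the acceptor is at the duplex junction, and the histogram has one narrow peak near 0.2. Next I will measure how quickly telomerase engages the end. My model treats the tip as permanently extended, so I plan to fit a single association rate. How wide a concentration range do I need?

Before choosing concentrations, test the permanently extended tip, because your model depends on it. Your peak shows that the tip is usually far from the junction dye. It could still visit the duplex elsewhere, and your fitted rate might then mix association with the availability of the end.

Keep the donor where it is and make two more constructs, with acceptors roughly four and eight base pairs inside the duplex. This is the essential change. Four or five base pairs carry a dye about 1.5 nm along the helix and nearly to its opposite face. Since E = 1/[1 + (r/R0)^6], with dye separation r and a Förster radius R0 near 5.4 nm, just 2 nm separates efficiencies of 0.4 and 0.9. Deeper is not always better, so run all three under identical conditions.

1. Record bare DNA and the bound baseline for each construct, since each placement has its own expected values.
2. Use frames of 100 ms or shorter and inspect hundreds of individual traces. Brief spikes in a minority of molecules disappear in a histogram.
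3. Report the fraction of dynamic traces and compare their FRET distributions across positions. The highest FRET roughly locates the closest approach. Take kinetics from the placement with the widest reproducible range.
4. Confirm that excursions survive washout of free protein and are independent of its concentration, and that binding resists competitor DNA. Values above those of folded bare DNA argue against simple refolding. Labeling the protein gives a further check.

If you find looping, include that state in your model and test whether it affects engagement. If all three constructs stay quiet, one state is a reasonable starting assumption at your time resolution. Then titrate around the apparent affinity. The evidence for this placement effect comes from one system in vitro, so your own constructs must settle whether it applies.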